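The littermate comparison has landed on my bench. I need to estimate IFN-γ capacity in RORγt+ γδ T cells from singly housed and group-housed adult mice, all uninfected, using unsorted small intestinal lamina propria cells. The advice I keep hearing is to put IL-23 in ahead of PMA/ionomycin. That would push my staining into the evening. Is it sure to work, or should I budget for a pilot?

I can rely on it in this preparation, so I need no pilot, although the timing isn't a proven optimum. These cells yield almost no IFN-γ to PMA/ionomycin or anti-CD3 by itself, and they produce it once IL-23 precedes PMA/ionomycin. Swapping in 20 ng/ml IL-12 would cost me producers. Leaving early would mean comparing two misleading blanks.

Both housing groups will get 3 hours in 40 ng/ml IL-23, followed by 3.5 hours with added PMA (50 ng/ml), ionomycin (750 ng/ml) and monensin (GolgiStop, 1 μl/ml), and I'll stain that evening.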